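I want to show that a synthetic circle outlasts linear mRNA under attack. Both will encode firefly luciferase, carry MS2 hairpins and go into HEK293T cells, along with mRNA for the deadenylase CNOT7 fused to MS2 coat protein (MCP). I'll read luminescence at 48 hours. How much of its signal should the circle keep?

Best answer: Your demonstration assumes that a protein can only harm what its active site accepts. Inside a cell, though, a protein held on an RNA can repress without doing any chemistry, probably by bringing in other machinery. Having no tail puts your circle beyond deadenylation but leaves it open to this, so you could mistake a good preparation for a linear one.

Expect about a tenth of the signal or less, although the evidence comes from one reporter system. Tethered CNOT7, like the decapping cofactor DCP1A, can cut a synthetic circle's output by over 90%. Even inactive CNOT7 represses, while the decapping enzyme DCP2 fails on plasmid reporters, so go by measured activity when picking a challenge. Treat CNOT7 and DCP1A as repressors of circles, compare them with Flag-MCP, and establish circularity separately by RNase R treatment and electrophoresis.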